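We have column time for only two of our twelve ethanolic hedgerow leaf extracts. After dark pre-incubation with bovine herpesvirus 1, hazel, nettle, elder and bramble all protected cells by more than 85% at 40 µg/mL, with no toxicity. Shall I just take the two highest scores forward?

Taking the highest scores could select nothing but pheophorbide A, a common chlorophyll breakdown product whose traces can explain all that protection, even with dark incubation. Quantify it in each extract by HPLC at 650 nm against a standard. Results vary among labs, so measure the pure pigment's dose-response curve in your own assay. Multiply extract dose by pigment mass fraction, read the predicted protection off that curve, and subtract it from what you measured. Dilute and retest if predictions approach 100%. Fractionate the strong protectors with the largest excess beyond uncertainty.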